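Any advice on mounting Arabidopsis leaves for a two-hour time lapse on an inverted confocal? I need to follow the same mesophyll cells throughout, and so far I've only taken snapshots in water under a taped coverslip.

Use a dish with a No. 1.5 glass bottom and hold the leaf under a slab of 1% agarose, which limits drying and drift without crushing it.

- Place a young, flat leaf with its lower surface against the glass for spongy mesophyll.
- Soak it for five minutes in perfluorodecalin beforehand to fill the air spaces while preserving gas exchange. Gentle water infiltration also improves clarity, but risks hypoxia.
- Add damp tissue around the edge, close the lid, and let it settle on the stage for 20 minutes.
- Take a short z stack every two to five minutes at low laser power, since blue light makes chloroplasts move.

Allow an extra 10 µm above and below your cells, and register the stacks afterwards using cell outlines.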